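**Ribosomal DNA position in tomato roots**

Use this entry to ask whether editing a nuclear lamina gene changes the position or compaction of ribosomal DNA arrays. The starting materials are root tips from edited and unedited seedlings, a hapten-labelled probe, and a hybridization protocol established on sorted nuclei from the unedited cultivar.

1. Fix both genotypes in 0.1%, 0.3% and 1% formaldehyde at matched time and temperature. Conditions suited to unedited plants may hide even abundant targets in mutants.
2. Score the proportion of intact nuclei with any signal. Evidence for 0.1% is qualitative and comes from liverwort, so tomato needs its own check.
3. Pick one concentration that preserves nuclear shape and the control pattern while labelling both genotypes similarly well. Unequal fixation would confound the comparison.
4. Report detection rates, because unlabelled nuclei may be the most altered.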